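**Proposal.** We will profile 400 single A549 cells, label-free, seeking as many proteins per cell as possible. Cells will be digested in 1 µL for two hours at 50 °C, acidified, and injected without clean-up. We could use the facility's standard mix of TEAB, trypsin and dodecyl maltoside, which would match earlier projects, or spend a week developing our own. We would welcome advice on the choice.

**Review.** The standard mix achieves its simplicity by dropping two conventional treatments together. When steps are discarded as a pair, it is easy to miss that only one was dispensable. Here the first opens bonds between residues, while the second merely stops them from closing again, a job that other conditions may already do.

Without the first, cysteines probably stay in disulfides or oxidize, and their peptides can go unidentified. You would record fewer proteins and might blame the instrument. The second, alkylation, is easier to spare, because your peptides go straight into acid, where thiols reoxidize slowly.

I favour developing your own mix, with dithiothreitol (DTT) included and no alkylation. This adds no pipetting step and can bring close to a fifth more precursors and somewhat under a tenth more proteins. Experience elsewhere is mixed, so use the week to verify it.

Start with fresh 100 mM TEAB at pH 8.5, 0.01% dodecyl maltoside, 3 ng/µL trypsin and, to reduce missed cleavages, 1.5 ng/µL Lys-C. Compare 0, 0.5, 1 and 2 mM DTT on size-matched cells. Stop with 3 µL of 0.5% TFA, chill, and randomize the injections. Disable match-between-runs and fixed carbamidomethylation, then adopt the lowest concentration that brings cysteine precursors to a plateau without harming digestion or total identifications.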